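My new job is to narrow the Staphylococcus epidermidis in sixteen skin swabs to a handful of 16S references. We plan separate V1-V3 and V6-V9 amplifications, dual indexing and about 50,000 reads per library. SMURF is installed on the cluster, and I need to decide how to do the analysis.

Feeding everything into one fit would mean treating an uncertain quantity as known, and the free parameters would then have to cover any mistake. The same can happen when fitting energy curves to simulations: pin the noise too low, and the curve grows spurious wiggles to explain the leftovers.

Here the pinned quantity is each reference's share per region, assumed equal. PCR bias supplies the leftovers, and my wiggles would be extra references that amplify in just one region, plus near-matches recruited by sequencing errors. I could hand over a needlessly long list.

Since fitting counts can add candidates, I'll reconstruct each region alone as well as jointly, keeping the settings constant. I'll collect all S. epidermidis groups, divide each frequency evenly among members, normalize, and report every run's exp(−Σ p ln p). The narrowest list stays provisional while I check it against both regions' reads.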